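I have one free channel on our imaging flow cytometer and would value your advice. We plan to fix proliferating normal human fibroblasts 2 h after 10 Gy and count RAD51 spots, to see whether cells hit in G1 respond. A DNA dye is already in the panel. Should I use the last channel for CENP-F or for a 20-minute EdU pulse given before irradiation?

Add a parallel culture held in 50 ng/mL nocodazole from 1 h before irradiation until fixation, with vehicle and sham controls. Then choose CENP-F. Neither stain is enough alone, because these cells can divide after exposure and enter G1 with foci. CENP-F shows only their final phase, and the pulse misses parents past S.

Confirm that the block eliminates anaphases and telophases and preserves S/G2 foci, or else try another inhibitor. Compare the G1 gates, and attribute to G1 at most the signal that survives the verified block.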